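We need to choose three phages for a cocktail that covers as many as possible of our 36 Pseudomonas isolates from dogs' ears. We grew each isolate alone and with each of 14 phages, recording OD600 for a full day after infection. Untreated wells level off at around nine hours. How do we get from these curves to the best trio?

Your controls plateau at nine hours, but some phages lyse cultures only after that. Until lysis begins, infected and control curves coincide, so their areas match. Stopping at the plateau therefore erases those phages' coverage.

It follows that integration must continue. Compute R = infected area/same-isolate control area over 0–24 hours. Count an isolate as covered when R is below 0.8, provided that lies outside control variation. Pick the trio covering most isolates together, and list speed separately as the time the running ratio first drops below 0.8. This window is practical rather than proven optimal, so try longer if curves are still falling.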